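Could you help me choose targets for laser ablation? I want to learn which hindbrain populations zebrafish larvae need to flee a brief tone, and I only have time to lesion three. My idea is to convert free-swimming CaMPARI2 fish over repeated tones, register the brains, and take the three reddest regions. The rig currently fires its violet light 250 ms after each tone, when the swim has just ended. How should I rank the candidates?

Move the flash before you rank anything. CaMPARI2 records a brief burst best when illumination begins roughly 500-750 ms after the stimulus, well after swimming ends. At your setting, responsive regions could show as little as half their attainable enrichment and vary more between animals, so noise could choose your lesions.

1. Verify the delay first, since findings differ among laboratories. Try 250, 500, 750 and 1,000 ms on about ten larvae apiece, judging strength and consistency in known auditory regions chosen in advance.
2. Collect the map at the winning onset, probably near 750 ms. Use about 100 tones spaced 45 s apart, each with 250 ms of 405-nm light at around 1.1 W/cm².
3. Include siblings whose flash finishes at tone onset, and check that their escape rates match.
4. Score every region in every fish as log2(R / median control R), where R is red divided by green.
5. Shortlist regions that score highly across animals.

If familiar reticulospinal regions rank poorly, revisit the timing before increasing exposure. Inspect green expression too, because pan-neuronal lines can miss Mauthner cells.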